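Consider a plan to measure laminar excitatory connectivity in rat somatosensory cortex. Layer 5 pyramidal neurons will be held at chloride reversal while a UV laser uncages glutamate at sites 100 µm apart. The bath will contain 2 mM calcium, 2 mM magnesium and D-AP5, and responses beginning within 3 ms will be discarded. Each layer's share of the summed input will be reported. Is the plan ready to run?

These precautions tidy the recording, but at the stimulated site excitatory and inhibitory cells are still driven together. When a probe also triggers something that can block the response at its origin, no care at the detector recovers the loss.

In mice, parvalbumin (PV) interneurons fire earliest after uncaging and probably silence some would-be presynaptic cells. Input is underestimated to a different degree in each layer, so expressing it as shares does not cancel the error. Rats have similar interneurons, which makes the same bias plausible, though its size and pattern must be measured. A strongly inhibited layer could be mistaken for a sparsely connected one.

The plan first needs a pilot with PV cells transiently silenced, avoiding GABA-A antagonists and the epileptiform activity they cause. Express Cre-dependent halorhodopsin across the grid in PV-Cre rats. Borrow the mouse timing, with 593 nm light from 7 ms before to 60 ms after each flash, and verify that labelled cells stop spiking. Map each neuron with and without light. Hidden input should appear as silenced-to-control ratios above one. If it does, calculate the shares from silenced maps throughout the study.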